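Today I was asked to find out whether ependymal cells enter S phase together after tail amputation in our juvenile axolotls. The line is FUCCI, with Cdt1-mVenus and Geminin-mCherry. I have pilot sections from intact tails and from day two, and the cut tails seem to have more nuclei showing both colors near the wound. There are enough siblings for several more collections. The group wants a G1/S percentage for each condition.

I cannot get that percentage from the pilot colors. With this reporter, mVenus returns ahead of division, so a nucleus showing both colors could be starting S phase or approaching mitosis. Calling them all G1/S would inflate my count by the whole G2/M group. The pilot gets the label "G1/S or G2/M."

What distinguishes the groups is whether they have copied their DNA, so the siblings need EdU, and the duration is my most important decision. A brief pulse would leave both groups mostly blank. I need to reach back to when today's G2/M cells were still replicating. G2 plus M takes about 9 hours in the cord, so I will try 12 hours ending at fixation, aiming to stop well before labeled daughters arrive at another G1/S.

I will collect intact controls and days one through five, then stain for EdU and DNA. Condensed chromatin identifies mitoses first. Of the rest, mVenus alone means G0/G1, mCherry alone means S/G2, and neither means unassigned. Many dark nuclei would send me looking for silencing or signal loss.

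Before splitting anything, I want to see EdU in mitoses and most mCherry-only nuclei, and in almost no mVenus-only nuclei. Blank mitoses mean I must label longer. Many labeled mVenus-only nuclei mean I must cut the time.

Then EdU-negative double-positives are G1/S and EdU-positive ones are G2/M. For each animal, I multiply the double-positive fraction by its EdU-negative share. I will measure that share in every condition, because it could be close to one during a synchronized wave and quite different in intact cord.

Day two alone cannot establish synchrony. I will look for a temporary peak as G0/G1 falls, followed by rising S/G2 and mitosis.

Other labs have had mixed results with the second overlap, so I will also track live cells from our line from one division to the next.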